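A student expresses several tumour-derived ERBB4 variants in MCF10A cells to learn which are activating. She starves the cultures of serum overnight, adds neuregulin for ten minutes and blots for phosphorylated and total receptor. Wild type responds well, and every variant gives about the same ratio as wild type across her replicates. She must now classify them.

**1. What is the usual reading, and its flaw?**
It is "not activating", but activating variants can also match wild type after overnight starvation and brief stimulation. Hers remain undetermined.

**2. What should she run instead?**
She should blot after eight days without EGF, keeping 10% serum, with and without continuous 50 ng/mL neuregulin-1β. These growth-assay conditions can expose hidden differences.

**3. How should she score it?**
She divides each phospho/total ratio by wild type's in the same condition. A reproducible excess means activating. Negatives are uninformative unless a known activator, such as S303F, separates.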